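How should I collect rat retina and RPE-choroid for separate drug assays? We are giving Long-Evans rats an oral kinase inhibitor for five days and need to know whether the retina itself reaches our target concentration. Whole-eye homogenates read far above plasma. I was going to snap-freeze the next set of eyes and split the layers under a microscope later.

Fix them briefly instead. Your drug may be accumulating on melanin, and fresh or thawed retina retains pigment. If RPE-choroid is a hundredfold richer in drug, 1% contamination doubles your answer.

After euthanasia, draw aqueous and vitreous with the eye still in place. Enucleate, immerse in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, then open the globe and lift out the firmed retina.

Pigmented eyes lose surprisingly little drug, although albino tissue can lose half. Few drugs have been checked, so compare pooled posterior layers from fixed and fresh fellow eyes.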